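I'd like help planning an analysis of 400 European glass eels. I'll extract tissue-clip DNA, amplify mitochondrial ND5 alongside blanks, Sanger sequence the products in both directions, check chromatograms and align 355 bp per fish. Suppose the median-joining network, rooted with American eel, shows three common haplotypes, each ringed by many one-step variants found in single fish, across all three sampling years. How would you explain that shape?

Consider what an ND5 molecule goes through on its way to your alignment. It leaves the clip among thousands of near-identical copies, and promptly preserved tissue gives it little time for damage. During PCR, one of its descendants may be miscopied, which could make you suspect the single-fish variants. But direct Sanger sequencing reads the whole pool, so even a first-cycle error is swamped unless you start with only a few templates. Miscalled peaks rarely recur on both strands. To create those rings, errors would have to survive your checks in dozens of fish, which is very unlikely.

The molecule's earlier history matters more. Mildly harmful ND5 changes can persist briefly without spreading, adding rare tips. An excess of amino acid replacements on the tips relative to internal branches would suggest that contribution.

I would read the shape as real: three older maternal lineages, each surrounded by recent mutations retained in a very large population, most likely following historical expansion. Recurrence across years fits a stable, well-mixed gene pool, and three hubs need not mean three stocks. Selection or highly uneven reproductive success can also produce stars, so confirming and dating an expansion would need nuclear markers.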